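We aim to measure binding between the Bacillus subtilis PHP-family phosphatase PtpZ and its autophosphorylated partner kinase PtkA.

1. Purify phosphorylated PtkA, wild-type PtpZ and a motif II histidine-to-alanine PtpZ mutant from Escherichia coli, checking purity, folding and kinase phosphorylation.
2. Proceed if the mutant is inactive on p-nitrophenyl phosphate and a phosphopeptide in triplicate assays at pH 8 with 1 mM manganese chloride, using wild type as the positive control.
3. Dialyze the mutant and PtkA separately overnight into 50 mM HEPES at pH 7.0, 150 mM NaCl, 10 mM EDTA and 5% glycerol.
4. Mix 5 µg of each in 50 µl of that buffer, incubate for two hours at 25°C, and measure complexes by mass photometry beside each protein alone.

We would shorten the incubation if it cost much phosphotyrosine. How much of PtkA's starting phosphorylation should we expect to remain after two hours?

Each protein will be at 0.1 mg/ml, or a few micromolar, so there is roughly one phosphatase molecule per kinase for two hours. That makes me consider residual activity first, since even a very slow enzyme could matter when it needs only a few turnovers, and a mutant that looks inactive in an ordinary assay need not be completely dead.

However, PHP phosphatases depend on a cluster of bound metal ions to activate water and position the phosphate, and they favor alkaline conditions. The mutation removes a likely metal ligand, and the outline proceeds only if the protein is inactive on two substrates at pH 8 with manganese supplied. It then spends the night in 10 mM EDTA and meets PtkA at pH 7 with no added metal. Both changes should suppress whatever activity survived the mutation. Intact PtkA may be a better substrate than the peptide, but tighter docking cannot replace the catalytic metals.

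I also wonder about a contaminating E. coli phosphatase. EDTA should inhibit the ones that need metal. A cysteine-based enzyme would escape it, but an appreciable amount in the mutant preparation would probably have shown up in the activity assays. The PtkA preparation is checked for purity and phosphorylation, so I have no particular reason to suspect it either.

Could PtkA lose the phosphate by itself? Running the kinase reaction backward requires ADP and magnesium, and dialysis against EDTA should remove free nucleotide and sequester the metal. Spontaneous hydrolysis is no real concern, because phosphotyrosine is a stable ester at neutral pH and 25°C, with a lifetime far beyond this experiment. The absence of ATP means lost phosphate would not be replaced, but I see no effective route for losing it.

I therefore expect essentially all of the starting phosphorylation to remain, with any loss probably too small to measure. I am quite confident of that, and would keep the two-hour incubation as written.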